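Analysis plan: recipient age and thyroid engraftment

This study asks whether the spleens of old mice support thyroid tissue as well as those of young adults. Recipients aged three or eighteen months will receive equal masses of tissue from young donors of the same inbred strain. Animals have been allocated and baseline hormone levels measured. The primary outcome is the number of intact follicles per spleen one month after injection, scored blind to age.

A hasty report could blame empty sections on an inhospitable spleen when the tissue had simply been cut too small. Mincing to 0.2 mm to prevent hypoxia can eliminate a graft, whereas 0.5–0.7 mm pieces usually last the two days or so until perfusion. Both age groups will therefore get 0.7 mm pieces through a 20G needle, without further trimming to match its 0.6 mm bore, as the tissue is pliable. Findings elsewhere are inconsistent, so we will check bleeding and four-week follicle survival at each age before the main comparison.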